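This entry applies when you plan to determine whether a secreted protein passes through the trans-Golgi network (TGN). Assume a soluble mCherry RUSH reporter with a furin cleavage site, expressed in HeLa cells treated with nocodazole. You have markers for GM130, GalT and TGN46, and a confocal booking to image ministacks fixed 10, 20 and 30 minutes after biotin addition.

1. Extend the chase to 60 minutes at 37 °C. This matters most, because ministack cargo can seem to stop at the trans-Golgi and reach the TGN afterwards. Late TGN46 overlap is known for membrane cargoes in HeLa-M cells, so test it for this reporter.

2. Scale positions from GM130 (0) to TGN46 (1), with GalT marking the trans-Golgi. This makes stacks comparable. However, a centre of mass cannot separate one central pool from two flanking pools, so a plateau may be an average of cis and TGN cargo.

3. Check your own cells, since results differ between labs. Fix at 25, 40, 60 and 90 minutes after release with cycloheximide. Measure remaining ER and Golgi intensity as well as position, because a late image may represent only a slow minority.

4. Perform immuno-EM at 25 and 40 minutes, as your question concerns the route. Label 50-nm cryosections with 10 nm gold for cargo and 5 nm gold for GM130. Count particles in every cisterna and the morphologically identified TGN across more than 15 stacks. This can expose pools that fluorescence peaks miss, although it does not identify budding sites.

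5. Consider using the furin site for supporting evidence. Release the reporter after 30 minutes in serum-free medium with 50 µg/ml cycloheximide, then immunoblot lysate and TCA-precipitated medium over time. Cleaved secreted protein supports TGN passage without proving it, because furin also occurs beyond the TGN.

6. Decide from position and intensity together. If the ER never drains or only a faint remnant reaches TGN46, report the route as unresolved. If cargo remains at GalT after the ER and cis pools drain, test trans-Golgi exit by immuno-EM under matched conditions. If substantial cargo passes GalT, keep the longer chase and do not infer bypass.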